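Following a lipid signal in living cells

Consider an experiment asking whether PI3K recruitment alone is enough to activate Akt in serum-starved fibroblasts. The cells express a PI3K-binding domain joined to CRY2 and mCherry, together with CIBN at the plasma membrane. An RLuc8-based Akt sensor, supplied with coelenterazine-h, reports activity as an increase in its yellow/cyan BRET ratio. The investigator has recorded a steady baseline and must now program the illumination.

Most beginners look up CRY2's absorption maximum, near 450 nm, and illuminate there for several seconds. Yet a few seconds of light around 440 nm can depress the reporter's cyan output for as long as two minutes or so. Fractional losses of c in cyan and y in yellow multiply the ratio by (1 − y)/(1 − c), so the greater cyan loss passes for Akt activation. Absorption by the substrate may be responsible, although the mechanism is unproven.

The better stimulus is a single 100 ms pulse through a narrow 490 nm filter. It can activate CRY2 while sparing the reporter. Focus using mCherry, try about 55 µW/cm², and adjust to the least light that reliably moves the tag from cytoplasm to membrane.

Validate the pulse on fibroblasts expressing only the sensor, with substrate added. Examine both channels and require an unchanged ratio. An unlit dish cannot substitute for this test. Treat 490 nm as a practical starting point drawn from HeLa cells, and repeat the check whenever the luciferase, substrate, or photoreceptor changes.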